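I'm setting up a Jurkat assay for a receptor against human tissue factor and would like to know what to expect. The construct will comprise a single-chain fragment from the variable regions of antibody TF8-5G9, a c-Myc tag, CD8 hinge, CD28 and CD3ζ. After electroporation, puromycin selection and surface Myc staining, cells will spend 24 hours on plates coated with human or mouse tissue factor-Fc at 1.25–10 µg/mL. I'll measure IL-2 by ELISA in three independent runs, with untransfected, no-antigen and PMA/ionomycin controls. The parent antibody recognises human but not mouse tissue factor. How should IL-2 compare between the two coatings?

I'll first check whether there is enough antigen. Assuming 100 µL per well, the coating supplies 125 to 1,000 ng, against a high-binding capacity of roughly a few hundred nanograms. That gives something like thousands of molecules per square micrometre. Even if only a tenth are accessible, a settled cell meets tens of thousands, which is ample for triggering. The upper doses may therefore saturate the plastic or the response.

Could reformatting spoil recognition? A single-chain fragment can lose affinity, and Myc staining proves only surface expression. Still, such a dense, multivalent surface tolerates considerable affinity loss, and reformatting is unlikely to create mouse reactivity.

I also wonder about signal common to both coatings. Jurkat cells lack meaningful activating Fc receptors, and the CD8 hinge offers no Fc-related binding. Tonic receptor signalling could raise the baseline, but the no-antigen wells measure that. Meanwhile, CD28 and CD3ζ supply both signals for IL-2, and 24 hours allows it to accumulate.

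I expect clear IL-2 release on human tissue factor, rising with coating concentration and possibly levelling off early. Mouse tissue factor should stay near the no-antigen baseline throughout. Untransfected cells should respond to neither coating, while both populations should respond to PMA/ionomycin.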